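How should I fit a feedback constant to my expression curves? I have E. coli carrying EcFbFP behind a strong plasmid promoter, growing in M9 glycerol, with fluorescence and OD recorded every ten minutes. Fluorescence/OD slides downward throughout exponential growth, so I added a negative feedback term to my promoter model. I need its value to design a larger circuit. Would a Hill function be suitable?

First establish that there is any feedback to fit. Strongly expressed EcFbFP can lose fluorescence/OD in minimal medium, especially glycerol, while the promoter stays steady. Degradation contributes, and flavin shortage may too, though that is unproven. A Hill function would build this reporter behavior into your circuit design.

Put iLOV and YFP separately behind your promoter, keeping the vector and host. Grow both aerobically in M9 glycerol, at several induction levels if possible. Calculate c as fluorescence/OD minus that ratio for nonexpressing cells. Where ln(OD) rises linearly with time, fit its slope μ and the slope s of ln(c). Net fluorescence production per biomass is c(μ + s).

If both new reporters are flat, drop the feedback term. If both fall together, model the iLOV production rate. If they disagree, blot equal biomass from three exponential-phase times. Fading bands suggest degradation or reduced synthesis, while steady bands with fading fluorescence suggest incomplete flavin loading.

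Evidence for this drift covers few conditions, so let your own YFP curve decide.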